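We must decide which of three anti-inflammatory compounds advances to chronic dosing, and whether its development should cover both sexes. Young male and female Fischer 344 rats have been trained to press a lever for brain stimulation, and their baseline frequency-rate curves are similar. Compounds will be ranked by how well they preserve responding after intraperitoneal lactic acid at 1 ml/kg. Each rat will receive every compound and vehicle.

**Prerequisite.** Acid strength will be set separately for each sex. Females may need only a third of the male concentration, so a common 1.8% could promote a weak compound as male-specific. Females will never receive 5.4%, which can nearly abolish responding and leave it depressed two weeks later. Because evidence on recovery is sparse and laboratories disagree about the sex difference, we will verify sensitivity locally.

**Calibration.** Sigmoid fits will provide maximal rate (Rmax) and half-maximal frequency (EF50). Once both stay within 15% of their means for five sessions, ascending pilots will identify similar, partial Rmax losses, anticipated near 1.8% in females and 5.4% in males.

**Validity.** Treatments will be counterbalanced, with retesting conditional on regaining the original baseline. Ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, should restore Rmax.

**Ranking.** Endpoints are Rmax before minus after, and log EF50 after minus before. Compounds will be ranked within sex by Rmax loss prevented relative to vehicle, with concentration stated. Since sex and concentration are confounded, differing rankings alone will not justify single-sex development.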